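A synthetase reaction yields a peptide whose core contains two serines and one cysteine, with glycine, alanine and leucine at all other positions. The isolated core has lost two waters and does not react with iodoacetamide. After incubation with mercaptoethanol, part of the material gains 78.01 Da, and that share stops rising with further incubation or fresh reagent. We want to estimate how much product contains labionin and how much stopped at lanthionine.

The calculation follows from counting double bonds. Dehydrating two serines creates two dehydroalanines (Dha). Cysteine adds to one, and if the reaction stops there, the product contains lanthionine and one remaining Dha. If the intermediate attacks the second Dha, labionin forms and neither double bond survives. The products have equal masses, but only the first can add thiol.

This reasoning can fail when a threonine-derived dehydrobutyrine sits in the ring beside the central labionin residue. Cyclization can activate that residue, allowing finished product to label heavily. This core contains no threonine, however, and the serines account for both water losses. The ordinary assignment of adduct to Dha therefore stands.

Let A be the adduct peak area at the plateau and U the unreacted area. The iodoacetamide result argues against material with free cysteine. Assuming complete labeling and similar ionization, the lanthionine fraction is A/(A + U), and the labionin fraction is U/(A + U). Report those estimates, with routine hydrolysis, derivatization and LC-MS to confirm the identity of the crosslinks.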